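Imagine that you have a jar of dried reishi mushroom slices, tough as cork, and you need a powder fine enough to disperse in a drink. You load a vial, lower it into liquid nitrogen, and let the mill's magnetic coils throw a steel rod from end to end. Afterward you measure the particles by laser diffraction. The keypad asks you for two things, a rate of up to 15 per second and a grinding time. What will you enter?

Most of you would choose fifteen and wait. Yet a middle rate can give particles around half the size, and waiting longer at top speed may never close that gap. So settle the rate first. Grind equal loads for equal times at eight, ten, twelve and fifteen, and see which gives the smallest surface-weighted mean diameter. Only then vary the time, stopping where size levels off. Our evidence here is narrow and comes from root, so check your mushroom's best setting, and those on either side, with fresh loads.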